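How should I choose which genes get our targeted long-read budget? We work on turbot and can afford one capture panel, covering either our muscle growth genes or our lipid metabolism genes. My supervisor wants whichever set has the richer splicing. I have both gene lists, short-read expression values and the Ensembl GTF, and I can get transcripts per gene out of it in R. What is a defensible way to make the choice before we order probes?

Most people would average the transcript counts for each list and order the panel with the larger mean. That can mislead if the annotation keeps only a fixed number per gene, because the genes you most want would be the most undercounted. Ensembl's Atlantic salmon release 112 tops out at ten. A pipeline cap is only the suspected explanation, and I don't know whether turbot has one, so find out.

1. Run `table()` on the number of distinct transcripts per gene, using the whole GTF before subsetting.

2. Look for a hard stop at a low or round value, especially with genes bunched against it. See whether another annotation or public long reads give those genes more. If the counts just peter out into a few high values, skip the ceiling handling below.

3. Plot up to the ceiling and label the last bar "this many or more".

4. Work out the fraction of each list in that bar. Give this real weight in your purchase. Each mean is short by that fraction times the average number of isoforms those genes are missing, and the GTF can't tell you the latter.

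5. Take ceiling genes out of both lists and any background before averaging. You now have even lower means that cover only the remaining genes, with no evidence that bias has improved. Keep the removed genes in your expression work and among your probe candidates.

6. Apply the same filters throughout. If a list came from a differential usage test, its background must also have been testable, which requires two or more isoforms.

7. Run a permutation Wilcoxon test within expression bins, once dropping ceiling genes and once keeping them tied for top rank.

If the two runs disagree, tell your supervisor that the choice hinges on genes whose counts are uncertain. Even if they agree, annotation is only a guide to what your fish really transcribe.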